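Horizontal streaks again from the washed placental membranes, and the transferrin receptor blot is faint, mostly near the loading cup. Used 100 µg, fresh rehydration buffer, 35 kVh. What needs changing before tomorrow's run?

Change the solubilisation and loading first. Signal near the cup most likely means that the receptor is precipitating as it enters the strip, and longer focusing won't rescue that.

Extract the membranes in 7 M urea, 2 M thiourea, 2% CHAPS, 1% ASB-14, 50 mM DTT and 0.5% carrier ampholytes for an hour at room temperature. If you have no ASB-14, try 1% dodecyl maltoside or Triton X-100. Reduction matters because the receptor is a disulfide-linked dimer. Keep it below 30 °C, then spin at 20,000 g or more for 30 minutes at 20 °C. Load the supernatant by rehydration tonight, for at least 12 hours, at 30 to 50 V if available. Stay at 100 µg, on a pH 4 to 7 or 3 to 10 strip.

The next suspects are residual wash salt and lipid. Methanol/chloroform precipitation before extraction removes both, so I'd include it today, taking care not to overdry the pellet. Use damp electrode wicks, hold at 200 to 300 V for two to three hours, and ramp gradually. If the voltage stalls at the current limit, salt is still present, so change the wicks. Your 35 kVh is reasonable for an 18 cm strip, but excessive for 7 cm.

To locate the loss, blot equal proportions of starting membranes, cleared extract and leftover pellet on a minigel. Receptor in the pellet means extraction failed, while a strong extract signal points to focusing or exit from the strip. For the latter, allow a full 15 minutes each in DTT and iodoacetamide equilibration buffers with 2% SDS.

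A short train of spots around 90 to 95 kDa is normal for this glycoprotein. If it still smears, use 16-BAC/SDS-PAGE, or an ordinary western if you only need abundance.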